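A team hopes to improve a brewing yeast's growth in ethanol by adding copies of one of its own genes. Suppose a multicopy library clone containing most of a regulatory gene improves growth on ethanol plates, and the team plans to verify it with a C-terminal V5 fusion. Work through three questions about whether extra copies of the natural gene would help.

A foreign C-terminal tail can create rescue that the normal protein cannot provide. This is known for Sgv1 in H3K36R yeast on caffeine and warrants checking here.

1. What does the library clone encode? Sequence both junctions and translate into the vector to the first stop, counting residues lost and gained.

2. Would V5 rescue settle it? No, because that protein also has an altered end.

3. What should decide? Spot the full-length, untagged gene, with native promoter and 3′ UTR in the same vector, beside both plasmids and empty vector. Proceed with the natural gene on comparable rescue.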